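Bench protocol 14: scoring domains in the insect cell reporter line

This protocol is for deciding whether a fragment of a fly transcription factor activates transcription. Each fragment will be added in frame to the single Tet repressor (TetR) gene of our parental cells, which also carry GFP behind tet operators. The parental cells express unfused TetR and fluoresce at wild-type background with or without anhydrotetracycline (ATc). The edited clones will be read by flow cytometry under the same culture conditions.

Repressible fluorescence misleads when TetR gives a signal without any added domain, as it can in Plasmodium berghei schizonts. ATc releases the whole fusion and so cannot show which part is responsible. Here, the parental cells already express TetR alone from the same locus, with the same reporter, and sit at wild-type background. There is no such signal to mistake for the fragment's work, and the usual reading holds.

1. Split each edited clone into two cultures and add ATc to one at our standard dose. Splitting gives both conditions the same starting cells.
2. Incubate for the usual period, protected from light. ATc is light-sensitive, and existing GFP needs time to clear.
3. Gate single live cells and record mean GFP, using wild-type cells to set background. Debris and clumps would distort the mean.
4. Repeat in three independent experiments, so that the comparison reflects variation between days.
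5. Score a fragment as an activator when its untreated clone is significantly above background and ATc shuts the signal off.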